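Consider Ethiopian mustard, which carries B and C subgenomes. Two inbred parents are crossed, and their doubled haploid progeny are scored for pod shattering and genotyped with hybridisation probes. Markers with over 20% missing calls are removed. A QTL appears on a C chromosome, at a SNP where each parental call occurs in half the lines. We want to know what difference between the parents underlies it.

Establish that each parent has the C segment before comparing any alleles. The way to do so follows from what the probes see.

Suppose parent 1 has B and C copies, while parent 2 has a duplicate of B in place of C. Each line inherits the replacement with probability 1/2.

A probe that also binds B can give one call when C is present and another when only B remains. It segregates 1:1, exactly like a true SNP, so that ratio cannot establish presence.

A strictly C-specific probe fails whenever the replacement is inherited. Its missing rate is about 50%, which exceeds 20%, so it is removed. Hence we restore such markers, order them physically and look for adjacent failures in parent 2 and the same lines, allowing for occasional successful probes among them.

Finally, primers matching both subgenomes amplify whichever copies exist. Hence we Sanger sequence a shared amplicon spanning B/C differences. Loss predicts double peaks in parent 1 and B-only peaks in parent 2. Ordinary allelism predicts double peaks in both.

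The cross-binding is inferred from limited evidence, but both checks test for the loss without relying on it.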